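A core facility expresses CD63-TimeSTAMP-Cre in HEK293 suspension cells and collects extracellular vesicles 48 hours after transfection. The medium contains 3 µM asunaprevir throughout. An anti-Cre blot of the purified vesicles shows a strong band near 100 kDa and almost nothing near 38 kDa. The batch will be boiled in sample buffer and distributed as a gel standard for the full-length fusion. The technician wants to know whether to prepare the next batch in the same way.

Start from where each band comes from. CD63 carries the fusion into vesicles, and the linker's NS3 protease converts some fusion into free Cre. Asunaprevir inhibits that conversion, which does not measurably resume after isolation. It follows that vesicles made with the drug contain almost exclusively intact fusion.

That becomes a problem when an experiment needs released cargo, and production should then be drug-free. Here, however, the product is a standard for the full-length protein, so nothing needs releasing. Keep the 3 µM asunaprevir, harvest at 48 hours, and confirm the 100 kDa band as usual.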